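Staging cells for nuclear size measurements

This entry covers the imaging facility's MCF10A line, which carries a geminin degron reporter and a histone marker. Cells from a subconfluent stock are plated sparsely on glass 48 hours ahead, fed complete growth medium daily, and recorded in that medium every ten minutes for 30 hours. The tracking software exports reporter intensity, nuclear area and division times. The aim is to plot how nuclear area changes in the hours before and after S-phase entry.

Use reporter onset directly as the time of entry. An offset is needed when MCF10A cells are in their first cycle after mitogen starvation, because detectable DNA synthesis then lags onset by something like an hour. These cultures are sparse and continuously supplied with mitogens, so onset and the start of replication roughly coincide.

1. Select tracks that begin at a division and continue through a sustained reporter rise. Starting at division provides the whole G1 baseline for the fit.
2. Subtract local background and review sudden jumps in intensity or area. Merged nuclei and swapped tracks can imitate both a reporter rise and nuclear growth.
3. Fit F(t) = a + b·t + c·max(0, t − t0) to the stretch surrounding the start of the rise. The first two terms absorb baseline level and drift, and the last locates the upturn at t0. A fixed brightness threshold would call dim cells later than bright ones.
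4. Apply identical fitting settings to all wells, and overlay some fits on their traces. Different detectors place onset at slightly different times, which could look like a biological effect.
5. Set each cell's entry time to t0, and express every frame as t − t0. Add nothing, since an extra hour would assign early S-phase frames to G1.
6. Divide each cell's nuclear area by its value at t0, then plot the median and interquartile range at each aligned time. This separates growth from differences in starting size.
7. Show how many cells contribute at each time. Cells with a short G1 drop out of the earliest points, which can distort that end of the curve.
8. State in the legend that entry was estimated from reporter onset in cycling cells. Readers then know that the event observed was APC/C-Cdh1 inactivation and that the timing of replication in any single cell is approximate.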